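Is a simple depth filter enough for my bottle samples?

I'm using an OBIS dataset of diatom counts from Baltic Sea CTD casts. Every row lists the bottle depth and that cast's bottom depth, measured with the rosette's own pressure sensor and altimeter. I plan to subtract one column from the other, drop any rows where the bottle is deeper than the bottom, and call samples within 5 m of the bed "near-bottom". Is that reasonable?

Yes, go ahead. This kind of filter becomes costly when pooled records are matched by their coordinates to a bathymetry grid. A pixel may not represent the spot sampled, and in shelf-dominated data about half of the records with depths can appear to be underground. In that situation you would flag them and report them separately from a coarse depth-contour check.

Your bottom depth was measured on the same cast, by the same instrument package, as your bottle depth. No pixel or coordinate lookup enters the calculation, so that mismatch cannot arise.

Calculate height = bottom depth − bottle depth, with both in metres and positive downward. Drop negative heights, label those from 0 to 5 m near-bottom, and treat the rest as water-column samples. A clearly negative height here most likely reflects a logging or entry mistake.

Reported rejection rates differ from one dataset to another, so count the rows you remove and give that number in your methods. I would expect very few.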